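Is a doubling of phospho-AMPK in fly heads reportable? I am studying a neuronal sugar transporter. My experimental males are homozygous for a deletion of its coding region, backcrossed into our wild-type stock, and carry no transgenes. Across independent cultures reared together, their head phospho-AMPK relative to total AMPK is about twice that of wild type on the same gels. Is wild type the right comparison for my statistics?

Yes. A rise of this size is ambiguous when Gal4 drives an RNAi hairpin in neurons, since hairpin expression alone can produce it, and then you need a driven non-targeting hairpin as the reference. Your flies carry a deletion and no transgenes, so that cause is absent.

Use the background-matched wild type as planned. Treat independent cultures as replicates, test the difference in phospho-to-total ratios while accounting for gel, and report the fold change with its confidence interval. If that interval excludes one, report increased AMPK phosphorylation in the mutant.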